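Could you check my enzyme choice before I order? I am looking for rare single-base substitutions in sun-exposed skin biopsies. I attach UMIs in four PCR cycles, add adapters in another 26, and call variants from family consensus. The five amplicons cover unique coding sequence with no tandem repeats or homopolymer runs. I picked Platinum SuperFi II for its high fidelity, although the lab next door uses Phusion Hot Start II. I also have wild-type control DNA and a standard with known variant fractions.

Your choice is reasonable, so go ahead and order it. Fidelity becomes a poor guide when the target is a short tandem repeat. There the strands can slip and realign by a whole repeat unit, and similar barcoding enzymes can give quite different amounts of stutter. Your amplicons contain no such repeats, and you are calling substitutions, which are the very errors that fidelity predicts.

Follow the normal validation for a rare-variant assay.

1. Prepare the wild-type control, the standard and a no-template control with SuperFi II, using your intended DNA input for the first two.
2. Group reads by UMI and build a consensus for families with at least three reads.
3. At each position in the wild-type control, divide non-reference families by all families to estimate background.
4. Set calling limits above that background, and confirm that the standard's variants appear near their expected fractions.
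5. Check that each biopsy yields enough families to support the lowest frequency you intend to report.

You have no need for a stutter comparison with your neighbors' enzyme.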